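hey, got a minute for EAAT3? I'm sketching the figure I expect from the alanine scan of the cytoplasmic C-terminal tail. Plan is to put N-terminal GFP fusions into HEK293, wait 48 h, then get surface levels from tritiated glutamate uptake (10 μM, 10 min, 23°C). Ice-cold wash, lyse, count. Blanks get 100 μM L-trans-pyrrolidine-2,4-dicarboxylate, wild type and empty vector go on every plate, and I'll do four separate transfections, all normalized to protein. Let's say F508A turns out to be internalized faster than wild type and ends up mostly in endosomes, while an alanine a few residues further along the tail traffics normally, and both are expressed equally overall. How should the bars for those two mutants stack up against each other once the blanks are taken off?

Let's imagine the bars misled us while wild type, vector and blanks all looked fine. Working backwards, the unchecked step is turning counts into surface abundance, because uptake is surface number times the rate per transporter. At 10 μM we're probably below Km, so a change in either affinity or turnover would move a bar.

How big would it need to be? If F508A kept roughly a third of the normal surface pool, each copy would have to work three times faster to hide that, or the neighbouring mutant three times slower to match it. Binding and translocation happen in the membrane-embedded transport domain, so that's unlikely for single alanines in the cytoplasmic tail.

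We might also worry that our competitive blocker leaves some transport in the blanks. With similar affinities, though, we subtract the same fraction from both mutants, so their order survives. Vector wells show us the endogenous uptake remaining under both bars.

So we draw F508A clearly lower, probably still above vector, and the other mutant at about wild-type height. Endosomal transporters can't take up glutamate from the bath, so equal total expression won't rescue F508A. The size of the gap depends on how much stays at the surface.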